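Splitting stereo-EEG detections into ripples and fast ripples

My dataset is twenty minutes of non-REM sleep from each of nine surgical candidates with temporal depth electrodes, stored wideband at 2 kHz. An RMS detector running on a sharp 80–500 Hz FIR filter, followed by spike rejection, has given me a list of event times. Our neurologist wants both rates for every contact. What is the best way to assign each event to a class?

Classify by the spectral peak of the unfiltered signal, and add a third class for gamma. Even a sharp filter passes the upper flank of a brief 65 Hz oscillation, which spike rejection has no reason to remove. Such events might make up a fifth of your list, though evidence is limited, so check your own fraction.

Deal with line noise, Stockwell-transform a raw second around each detection, and search 60–500 Hz at the envelope maximum. For each contact, report gamma below 80 Hz, ripples from 80 to under 250 Hz, and fast ripples from 250 Hz upward.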